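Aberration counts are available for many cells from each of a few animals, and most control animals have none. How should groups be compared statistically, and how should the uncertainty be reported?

Treat the animal as the replicate, since pooling cells exaggerates precision. I'd calculate aberrations per 100 cells for each animal and compare groups with an exact permutation test, shuffling animals within batches if there were any. Zeros are no problem for this test. However, three animals per group cannot give a two-sided p below 0.1, while four can reach 0.029.

For effect size, fit a negative binomial model to each animal's total, with log cells scored as an offset. Use a beta-binomial model instead if you count cells as normal or abnormal. With so few animals, treat either model's intervals as approximate.

When reporting:

- Plot every animal, and give the numbers of animals, cells and aberrations.
- Give each group's rate and their difference with 95% confidence intervals. Fold changes are unstable when controls are near zero.
- If all controls are zero, ordinary model estimates break down, so use the permutation test and give an upper bound. Zero in 600 cells gives a 95% limit of about 0.5 per 100 (three divided by the cell count), which is optimistic if animals vary.

Avoid adding pseudocounts or using zero-inflated models, since zeros are expected at low rates. Next time, aim for six to eight animals per group, even if that means fewer cells from each.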